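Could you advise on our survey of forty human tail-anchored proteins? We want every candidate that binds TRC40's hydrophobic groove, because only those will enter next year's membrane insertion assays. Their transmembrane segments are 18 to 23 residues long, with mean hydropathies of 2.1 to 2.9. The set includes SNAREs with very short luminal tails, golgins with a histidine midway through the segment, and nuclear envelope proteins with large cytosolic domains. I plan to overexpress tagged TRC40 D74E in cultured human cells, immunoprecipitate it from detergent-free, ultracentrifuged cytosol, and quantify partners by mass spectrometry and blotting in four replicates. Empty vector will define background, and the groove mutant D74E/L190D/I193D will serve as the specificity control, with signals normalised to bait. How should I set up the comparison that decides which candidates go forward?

The tempting rule is to advance only candidates that are enriched over empty vector and lost with the groove mutant. Since we want every groove binder, we should ask how that rule could mislead us.

Detergent could strip clients away and membrane fragments could bring in bystanders, but our detergent-free, ultracentrifuged cytosol deals with both. Normalising to bait handles unequal recovery. Short luminal tails are ordinary features of clients, and D74E should hold even transient ones by impairing release.

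What we haven't established is that L190D/I193D abolishes groove binding for all forty. It changes two residues in a long, flexible, methionine-rich surface. A very hydrophobic segment might keep enough contacts, and a golgin's histidine might sit differently or even interact favourably with an introduced aspartate. With overexpressed bait that releases poorly, weakened binding could still give nearly full recovery. Loss with the mutant therefore supports groove binding, but retention is ambiguous.

Could retention instead reflect binding through a large cytosolic domain or a bridging partner? Yes, and these pulldowns cannot distinguish that from residual groove binding. However, a false inclusion costs us one insertion assay, whereas a false exclusion loses a client for good.

So let's make D74E against empty vector the deciding comparison, using all four replicates with an enrichment threshold and false discovery rate fixed beforehand. The groove mutant should rank the enriched candidates without vetoing any. I expect most to drop with the mutant and a minority possibly to persist. I'm confident in this rule, though unsure which proteins would persist.

As precautions, we should retest persistent binders with their transmembrane segment deleted, excluding them only if binding survives undiminished, and retest candidates undetected in our cells as tagged constructs before calling them negative.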